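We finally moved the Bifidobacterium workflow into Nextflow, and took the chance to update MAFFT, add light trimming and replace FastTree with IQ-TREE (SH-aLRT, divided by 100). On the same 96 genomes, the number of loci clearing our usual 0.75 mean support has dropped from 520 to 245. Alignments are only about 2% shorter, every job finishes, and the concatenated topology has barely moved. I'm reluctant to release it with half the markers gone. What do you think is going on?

My bet is that your 0.75 cutoff was much more lenient under FastTree. Its supports tend to run well above IQ-TREE's SH-aLRT even on the same scale, possibly because of poorer model fit and different handling of identical sequences. Losing half is plausible, and the stable topology is reassuring.

I'd check about 30 lost loci in this order:

1. Run FastTree on the new alignments. If they pass again, the program switch is responsible.
2. Compare the labels being averaged. IQ-TREE can score zero on tiny branches that FastTree leaves unresolved, so try deduplicating sequences. Keep true zeros, but don't count blanks as zeros.
3. If FastTree also fails them, undo trimming, then the MAFFT update, since that 2% could contain many informative sites.

If it's the program, keep 0.75, since lowering it to recover 520 would readmit weakly supported loci. Stricter filtering doesn't guarantee a better tree, so check overlap with the old set, and compare topology and backbone support against all screened loci. If those hold, release with the program, model, cutoff and retained fraction documented.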